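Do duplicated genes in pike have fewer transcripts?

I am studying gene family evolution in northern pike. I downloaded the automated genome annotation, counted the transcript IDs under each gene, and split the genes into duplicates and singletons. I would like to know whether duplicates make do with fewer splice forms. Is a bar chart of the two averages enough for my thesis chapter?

Best answer: Those bars could understate the difference, because an annotation pipeline may keep only so many transcripts per gene, which shortchanges the richer group most. Ensembl's Atlantic salmon counts (release 112) stop at ten, apparently for technical reasons. Pike needs its own check.

Tabulate the whole unfiltered file. If counts end abruptly, especially with a pile-up, read the last value as "this many or more". Report the share of duplicates and singletons there, remove those genes from both averages, and say that your bars describe only genes below that value. If the tail fades gradually, keep everything.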